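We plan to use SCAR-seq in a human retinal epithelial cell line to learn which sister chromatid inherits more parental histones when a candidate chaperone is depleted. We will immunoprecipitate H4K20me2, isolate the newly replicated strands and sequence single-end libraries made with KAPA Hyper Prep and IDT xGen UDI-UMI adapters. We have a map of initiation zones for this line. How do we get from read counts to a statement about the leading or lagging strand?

Begin at the fork. DNA grows from 5′ to 3′, so to the right of an initiation zone the nascent leading strand is the forward genomic strand. To the left, it is the reverse strand.

Let p be the fraction of marked histones on the leading strand, and let F and R be the forward and reverse mapped-read signals. If reads match the nascent strand, rightward forks give F proportional to p and R proportional to 1 − p. The partition score is then

(F − R)/(F + R) = 2p − 1.

Leading-strand bias therefore scores positive on the right and negative on the left.

Now let the workflow report the complement of the nascent strand. F and R trade places, and the score becomes 1 − 2p. Its magnitude is intact and replicates still agree, but leading now reads as lagging. Fork direction cannot expose this, because p for your depletion is itself unknown.

Such a swap appears to occur with xGen UDI-UMI adapters in single-end KAPA Hyper Prep SCAR-seq, so plan for it. To determine the sign, you need a sample in which p is known to exceed one half. Parental H4K20me2 strongly favours the leading strand in MCM2-2A mouse embryonic stem cells, so use those cells as the reference for your human experiment.

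1. Take this control through the same adapters, library preparation and pipeline, mapping it to the mouse genome.
2. Plot (F − R)/(F + R) around its own initiation zones, with no sign correction.
3. If it is negative on the left and positive on the right, keep that formula.
4. If it is mirrored, first try multiplying by −1, giving (R − F)/(R + F). Do this only once, since two flips cancel, and confirm that the final control plot shows the leading-strand pattern.

Then score the identically handled human samples with whichever formula put the control on the leading strand.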